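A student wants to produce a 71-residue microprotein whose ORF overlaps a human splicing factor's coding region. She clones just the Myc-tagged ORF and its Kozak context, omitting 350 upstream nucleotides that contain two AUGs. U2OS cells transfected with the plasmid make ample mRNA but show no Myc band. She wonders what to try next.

1. Why might removing competing AUGs have failed?

The discarded region may promote start recognition more than its AUGs hinder expression. Without it, ribosomes can scan past the ORF.

2. What should she build?

She should add the whole native leader, with and without its AUGs, and compare protein and mRNA against her original. The effect is not established as general, so she must test it.

3. Where should she compare them?

She should use plasmid-transfected cells, because the advantage can weaken with mRNA transfection and reverse in lysate.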